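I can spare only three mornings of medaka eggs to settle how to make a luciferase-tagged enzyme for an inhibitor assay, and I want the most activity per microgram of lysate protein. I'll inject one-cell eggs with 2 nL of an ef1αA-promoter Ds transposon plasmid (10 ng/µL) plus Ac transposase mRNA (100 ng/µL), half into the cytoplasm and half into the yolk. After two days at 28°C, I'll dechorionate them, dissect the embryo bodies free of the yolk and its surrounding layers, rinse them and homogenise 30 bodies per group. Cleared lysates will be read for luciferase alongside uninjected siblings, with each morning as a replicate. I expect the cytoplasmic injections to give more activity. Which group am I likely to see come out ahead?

I'm delivering about 20 pg of plasmid and 200 pg of transposase mRNA per egg. To count in my assay, the plasmid has to reach nuclei in cells that form the embryo body, and its product has to stay with that body until lysis.

A cytoplasmic injection puts both components directly into the cell that will cleave to make the embryo. Inheritance will be mosaic, but Ac-mediated integration should help retain the construct, and ef1αA should drive broad expression well before two days.

Could the yolk route do as well? In zebrafish, streaming carries injected material from the yolk into the blastomeres. Medaka yolk is a single mass bounded from a thin cytoplasmic layer, so I can't count on that transport. I expect much of the DNA and mRNA to remain trapped or be degraded.

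Some plasmid could still reach the nuclei of the yolk syncytial layer and be expressed strongly there. In a whole-egg lysate that might narrow or even reverse the difference. But I'm removing the yolk and its surrounding layers, then rinsing, so that activity goes into the discard. Enzyme made there would need to be exported and taken up by the body in quantity to rival enzyme made in the body's own cells, and a syncytium's intracellular protein has no ready route for that. Removing the yolk also keeps its abundant protein out of my denominator.

Could cytoplasmic injection lose through damage? Two nanolitres is a substantial addition to the blastodisc, so I may lose more eggs or get smaller embryos. However, I'm taking 30 bodies per group and dividing by protein, so those effects mainly cost me material. To reverse the ranking, damage would have to eliminate nearly all the well-expressing embryos, which is hard to square with such a modest DNA dose.

Both groups make the same fusion protein, so losses during clearing should be proportionally similar. Uninjected siblings give me the background, and pooling smooths out mosaicism. Three mornings won't resolve a small difference, but the delivery routes should produce a large one.

I expect the cytoplasmic group to give more activity per microgram, and I'll run the three mornings as planned.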